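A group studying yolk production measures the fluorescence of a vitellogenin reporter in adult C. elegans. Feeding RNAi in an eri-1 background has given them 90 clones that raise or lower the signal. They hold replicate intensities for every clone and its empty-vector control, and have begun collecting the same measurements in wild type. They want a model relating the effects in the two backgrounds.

Most people would first fit W = bE + noise, with 0 < b < 1, where W and E are log2(knockdown/own empty vector) in wild type and eri-1. This captures weaker knockdown and selection bias, but permits sign changes only near zero.

Consider instead how an effect arises. As a simple model, write effect = G(g) + N(n), where g and n are depletion in gut and neurons, and G and N are the reporter's responses. Wild-type neurons largely resist feeding RNAi, so W ≈ G(partial), whereas E = G(deep) + N(n).

The signs can therefore differ in two ways: G changes sign with depth, or N opposes and outweighs G. Neither requires W to be small. Predict a largely weakened group plus a small, separate reversed class.

Identify that class by measuring stage-matched strains together, requiring two-sided confidence intervals on opposite sides of zero, and repeating independently. Both routes are hypotheses, so test them. Diluting the RNAi bacteria with empty-vector bacteria in eri-1 reduces depth, and recovering W's sign favors the first. Otherwise, separate G from N with tissue-restricted knockdowns.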